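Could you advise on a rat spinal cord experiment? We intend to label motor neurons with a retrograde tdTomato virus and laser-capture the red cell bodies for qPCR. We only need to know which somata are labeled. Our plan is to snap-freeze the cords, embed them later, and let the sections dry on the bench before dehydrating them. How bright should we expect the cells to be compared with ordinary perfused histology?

Plan for the possibility that they will be faint or invisible. In fresh-frozen mouse brain, soluble GFP and mCherry vanish from sections that are air-dried and passed through ethanol and xylene, and snap-freezing before embedding causes considerable tdTomato loss. Rat cord is a different tissue, so treat this as a risk to test before committing your animals.

Needing only somata works in your favor. In mouse brain, soluble tdTomato can still mark cell bodies with carefully optimized handling, so try that before buying another virus.

1. Embed a labeled pilot cord fresh and then freeze it. Drop the separate snap-freezing step.
2. Precool the slides, and warm each section only just enough to attach it.
3. Keep the mounted sections frozen until you dehydrate them.
4. Pass them rapidly through 70%, 95% and 100% ethanol and then xylene. Copy steps 1–4 together before varying anything, since it is the whole procedure that is known to work.
5. For comparison, air-dry adjacent 10–12 µm sections on glass for five minutes. Give them 30 seconds each in 75%, 95% and 100% ethanol, then a minute in xylene.
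6. Examine both sets immediately on the capture microscope.
7. Confirm expression in a labeled rat perfused with paraformaldehyde before its cord is frozen. If that tissue is dark as well, troubleshoot the labeling and optics first. A bright result confirms expression but doesn't predict what unfixed sections will retain.

If the air-dried sections show the somata clearly, use that simpler handling. If only the sections kept frozen show distinct somata, adopt the full cold procedure. If neither does despite good expression, pilot a nuclear reporter or a direct transmembrane fusion such as ChR2-YFP. That fusion is an active channel that might affect your transcripts, and you don't need cell shape, so in that event try the nuclear reporter first.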